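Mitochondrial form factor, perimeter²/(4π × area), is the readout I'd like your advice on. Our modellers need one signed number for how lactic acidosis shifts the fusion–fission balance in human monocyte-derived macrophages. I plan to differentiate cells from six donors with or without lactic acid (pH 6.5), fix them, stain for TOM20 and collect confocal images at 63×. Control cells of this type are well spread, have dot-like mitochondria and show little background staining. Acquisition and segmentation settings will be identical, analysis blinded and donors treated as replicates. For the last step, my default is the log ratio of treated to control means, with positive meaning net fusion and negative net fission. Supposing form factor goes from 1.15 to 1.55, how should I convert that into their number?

The arithmetic is easy enough, since ln(1.55/1.15) is about +0.30, but let's see whether that sign belongs to fusion. Blinding and donor replication deal with observer bias and pseudoreplication, and dots on a clean background should segment well. Identical settings only ensure comparable measurements, though, if the mitochondria are equally separable in both conditions.

You know the controls are well spread, but what about cells differentiated in lactic acid at pH 6.5? That treatment could change their size and spreading. If they are smaller or rounder, their mitochondria will crowd together and overlap in depth. A confocal resolves roughly 250 nm laterally and considerably less well axially, so neighbouring TOM20 outlines can merge into one object.

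Would that be enough? Two equal circles just touching have twice the perimeter and twice the area of one, giving a form factor of 2. Blur lowers that somewhat, while larger clusters raise it. So turning about half your objects into touching pairs could give something near 1.55 without any fusion. It could even happen with increased fission, and it would repeat across all six donors.

Suppose the objects really are single mitochondria. Your change is then roughly an ellipse stretching from 2:1 to 3:1, which also needn't involve fusion. Counting objects or measuring their areas in the same masks wouldn't settle things, because crowding also gives fewer, larger objects. Real fusion remains quite plausible, but what distinguishes it is a shared interior, and fixed TOM20 outlines don't show that.

So I wouldn't convert this into their number yet. Report +0.30 only as a change in apparent shape, using the mean of the six paired donor log ratios and its confidence interval. Then photoactivate a small spot of matrix-targeted GFP in live cells from both conditions and measure the mitochondrial volume it immediately fills, since it won't cross between organelles that merely touch. Give the modellers the donor-paired log ratio of that connected volume as an index of the fusion–fission balance, and leave the sign unassigned until you have it.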